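Competition for a fixed supply can make a real response look absent.

In a gel assay, a protein reveals itself by binding labelled DNA. A large excess of random DNA can wipe out that signal even when the protein is highly selective, possibly because sheer numbers let weak competitors capture it.

In a rapid test, one antibody may serve both to label and to trap a target. Raising the labelled dose can weaken the result, probably by occupying the trapping sites. In each case, something essential may be tied up elsewhere.

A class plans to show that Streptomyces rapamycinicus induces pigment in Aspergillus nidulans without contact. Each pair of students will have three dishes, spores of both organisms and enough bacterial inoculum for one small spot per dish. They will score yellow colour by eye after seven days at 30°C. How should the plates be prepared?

Again, one small supply must serve a potentially large demand.

| Case | Limited supply | What draws on it |
|---|---|---|
| Gel | Protein | Labelled and random DNA |
| Strip | Target sites | Labelling and trapping antibody |
| Plate | Inducer | All the fungal cells |

The match suggests that thick growth will colour poorly, and students would wrongly reject induction at a distance. Competition is unproven here, but even standard minimal agar is known to give dense, barely coloured mycelium.

Since the rivals are the responders themselves, keep the whole fungus sparse:

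- Pour buffered agar without added carbon or nitrogen.
- Fill one 15 mm well with Aspergillus minimal agar and another with M79 agar for the bacterium.
- Inoculate each plug with 1 µL of spores, at 5 × 10⁶/mL for the fungus and 5 × 10⁸/mL for the bacterium.
- Score the thin growth facing the bacterium against a fungus-only dish.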